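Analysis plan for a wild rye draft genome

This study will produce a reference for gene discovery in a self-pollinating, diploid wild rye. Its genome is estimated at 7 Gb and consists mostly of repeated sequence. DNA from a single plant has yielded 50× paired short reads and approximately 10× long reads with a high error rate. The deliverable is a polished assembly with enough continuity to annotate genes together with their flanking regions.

**Rationale.** We will assemble with DBG2OLC, using only selected short-read contigs as anchors between long reads. The full set would include merged repeat copies that suggest false overlaps, along with erroneous and uninformative fragments. Excluding these can increase both assembly length and continuity, because omitted sequence remains available in the long reads.

**Anchor selection.** This stage will receive the most attention. SparseAssembler will generate contigs without scaffolding, and their depths will be plotted against their lengths. The band occupied by long contigs will define single-copy depth. Nominal coverage will not be used, because trimming reduces it and k-mer depth is lower still, approximately C × (L − k + 1)/L for trimmed coverage C, read length L and assembly k-mer size k. Contigs will initially qualify if they exceed 300 bp and lie between half and 1.5 times the central depth, with limits refined from the plot. Removal of the large majority of contigs, and approaching half their bases, will not be grounds for relaxing the limits.

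**Assembly.** Qualifying contigs and long reads of at least 1 kb will be run with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. These starting values, including chimera removal, are intended for shallow coverage.

**Control and tuning.** The approach rests on evidence from a single inbred animal species, so an identical run on all contigs will measure its value here. We will then vary thresholds and parameters, assessing N50 jointly with total length. Every new contig set will have its compressed reads recomputed with `LD 0`.

**Finishing and validation.** Consensus will use the selected run's own anchors, and short reads will be used for polishing. Since larger statistics do not establish structural accuracy, acceptance will require good BUSCO recovery, high proper pairing of remapped reads, and unimodal depth and insert sizes. Incomplete repeats may leave the assembly well below 7 Gb.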